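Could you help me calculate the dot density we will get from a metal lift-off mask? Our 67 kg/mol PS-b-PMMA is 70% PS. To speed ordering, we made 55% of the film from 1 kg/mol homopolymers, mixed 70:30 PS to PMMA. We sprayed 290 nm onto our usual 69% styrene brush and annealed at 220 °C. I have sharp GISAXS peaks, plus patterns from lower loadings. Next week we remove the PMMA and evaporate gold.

Hold the evaporation, because this film probably has no vertical channels. Your brush stands neat cylinders upright, but abundant short chains can reverse that. They probably gather at the substrate, where horizontal cylinders let PS and its homopolymer cover the PS-rich brush.

1. Check composition. Total PS is 0.45 × 0.70 + 0.55 × 0.70 = 0.70, so expect cylinders, well ordered at your loading.
2. Follow the primary peak q* upward from your lowest loading, without assuming it stays brightest.
3. Look for a dominant in-plane peak near 0.866q*. That indicates horizontal cylinders and inflates the apparent period by about 15% without any swelling.
4. Image a cleaved edge down to the substrate, since this prediction rests on a narrow range of conditions.

If the cylinders lie flat, there is no dot density to calculate. Screen other brushes with the actual blend. Once you have confirmed vertical cylinders, measure that film's q* and use spacing a = 4π/(√3q*) and density 2/(√3a²).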